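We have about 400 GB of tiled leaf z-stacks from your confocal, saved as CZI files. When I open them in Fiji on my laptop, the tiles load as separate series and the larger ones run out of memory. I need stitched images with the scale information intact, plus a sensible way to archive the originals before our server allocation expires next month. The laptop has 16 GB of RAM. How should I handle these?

I'd archive the originals first, then stitch in ZEN on a workstation, since 16 GB will struggle with whole mosaics. Ask us about time on a facility machine.

- Copy the untouched CZIs to institutional storage and a 2 TB external drive. Verify both with checksums, for example using rclone check, and open a few files before the allocation expires.
- In ZEN's Stitching method, choose New Output, enable Fuse Tiles, and align all channels using the one with the most structure. Test one file, then batch the rest. Keep the results as CZI or OME-TIFF to preserve the scale.
- If you need to use the laptop, install BigStitcher in Fiji. Load tiles virtually using their stage positions, resave as HDF5 or N5, align, and fuse to disk. Give Fiji about 12 GB and work from an external SSD, allowing roughly three times each file's size.
- If you only need 2D overviews, make a maximum projection of each tile, then use Grid/Collection Stitching, which needs far less memory.

Open the stitched results through Bio-Formats with "Use virtual stack" ticked. Compare pixel size and z-step with the original under Image, Properties, especially if you downsampled, and inspect the seams for doubled cell walls. Finally, store a short README with the archive linking filenames to samples.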